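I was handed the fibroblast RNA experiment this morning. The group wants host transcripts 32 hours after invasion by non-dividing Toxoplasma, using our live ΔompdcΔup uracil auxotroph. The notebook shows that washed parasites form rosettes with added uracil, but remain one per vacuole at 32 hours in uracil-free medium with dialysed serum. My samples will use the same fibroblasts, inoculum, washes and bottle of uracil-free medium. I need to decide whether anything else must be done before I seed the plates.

Would these parasites meet more uracil in my experiment than they did in the check? In a mouse they might, since traces of nutrient can support an auxotroph without any reversion. Before dosing immunodeficient animals, I would titrate uracil alongside a strain those animals tolerate. But my parasites will stay in the very cells and medium already tested, for the same time, and microscopy showed no division there. The existing check answers my question. I will seed the plates today and include the usual coverslips with and without uracil.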